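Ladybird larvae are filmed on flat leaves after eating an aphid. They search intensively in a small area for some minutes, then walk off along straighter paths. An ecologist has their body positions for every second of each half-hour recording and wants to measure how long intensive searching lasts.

Most people would first fit a Gaussian hidden Markov model to log speed and turning angle.

**1. What goes wrong?**

Isolated outliers remain after logging and force switches, so searches appear too short.

**2. What prevents this?**

Use Student's t emissions with five degrees of freedom, which limit each frame's evidence. Share the covariance and fix switching near 1/86,400 per frame until convergence, then run one unconstrained pass.

**3. What should replace turning angle?**

Angles are unreliable at low speed, so flag reversals (v₁·v₂ < 0). Keep acceleration too, because its correlation with speed helps identify dwelling.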